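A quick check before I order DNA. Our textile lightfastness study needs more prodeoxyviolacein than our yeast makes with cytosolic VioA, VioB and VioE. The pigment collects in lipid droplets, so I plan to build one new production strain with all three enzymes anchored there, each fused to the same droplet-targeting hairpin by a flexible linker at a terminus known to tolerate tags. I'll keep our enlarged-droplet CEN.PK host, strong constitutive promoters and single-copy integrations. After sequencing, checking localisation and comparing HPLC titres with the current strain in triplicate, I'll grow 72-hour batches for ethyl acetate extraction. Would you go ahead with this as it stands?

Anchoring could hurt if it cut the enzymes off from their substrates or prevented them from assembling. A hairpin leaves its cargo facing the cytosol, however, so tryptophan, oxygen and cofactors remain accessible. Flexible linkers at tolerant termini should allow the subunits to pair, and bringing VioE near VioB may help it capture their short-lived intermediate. But are three anchors better than one? Even enlarged droplets have a finite surface, and you are sending three proteins there from strong promoters on the same hairpin. Whatever proximity gains could be lost through having less of each enzyme. With only the parent for comparison, you would get one number that mixes helpful fusions, harmful ones and crowding.

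Argument alone can't say where that balance falls. What is known comes from a small amount of experimental work: anchored proteins appear to compete, and several together can make far less pigment than the best one alone. The enzyme whose substrate most favours oil tends to benefit most, which here means VioE, and it can do better still on an anchor that faces it into the droplet. Findings are mixed across labs, with combinations sometimes matching or slightly exceeding a single fusion, so your own titres have to decide.

Given that risk, I would revise the design before ordering. Anchor VioE alone, in both orientations if you can obtain the anchors, and leave VioA and VioB cytosolic. If you also build the triple strain, judge it against the best VioE strain in your triplicate HPLC run, and grow the batches from the winner.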